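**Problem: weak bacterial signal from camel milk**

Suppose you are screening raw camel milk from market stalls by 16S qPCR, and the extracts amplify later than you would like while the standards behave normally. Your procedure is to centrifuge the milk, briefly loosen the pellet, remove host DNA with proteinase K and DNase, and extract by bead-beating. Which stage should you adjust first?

The casein is being dealt with only after it has pelleted with the cells. In host-depleted raw cow's milk, a short, low-dose EDTA treatment at that stage leaves Ct nearly two cycles higher than a larger dose given before centrifugation. EDTA separates casein micelles by binding their calcium. Camel milk also contains these micelles, so early addition is the first thing to try, although the gain is unconfirmed in this species.

1. Divide 270 mL of one well-mixed milk among six tubes.
2. Mix 3.0 mL of 0.5 M EDTA (pH 8.0) and 2.0 mL TE into each of three tubes. Spin them at 13,000 × g for 20 minutes at 4 °C and remove the fat.
3. Prepare pellets from the remaining three in your existing way.
4. Deplete, extract and amplify all six together.

A benefit will appear as earlier amplification in the pretreated set. Keep the preparation with the lower mean 16S Ct and apply it to the milk from every stall.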